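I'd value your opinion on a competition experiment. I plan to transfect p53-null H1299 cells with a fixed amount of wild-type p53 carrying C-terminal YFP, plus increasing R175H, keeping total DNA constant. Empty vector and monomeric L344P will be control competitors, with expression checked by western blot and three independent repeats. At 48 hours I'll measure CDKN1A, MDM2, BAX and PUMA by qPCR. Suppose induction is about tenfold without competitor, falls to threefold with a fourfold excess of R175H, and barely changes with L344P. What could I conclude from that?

H1299 cells have no endogenous p53, so the induction reflects your tagged protein, and a tenfold response shows that it works with YFP attached. R175H binds p53 response elements poorly but retains its tetramerisation domain, allowing it to draw wild-type subunits into less active mixed complexes.

The main alternative is that a fourfold excess of another expression plasmid simply lowers wild-type production by competing for transcription or translation machinery. L344P imposes essentially the same burden, however, and barely changes induction. With comparable competitor levels on your blot, that explanation fails. The YFP tag also separates wild-type p53 from untagged competitors by size, so you can see that its level holds steady.

You could conclude that R175H exerts a dominant-negative effect on wild-type p53 at these target genes, reducing induction from about tenfold to threefold at a fourfold excess in H1299 cells. The lack of inhibition by monomeric L344P fits the expected mechanism of mixed tetramer formation.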